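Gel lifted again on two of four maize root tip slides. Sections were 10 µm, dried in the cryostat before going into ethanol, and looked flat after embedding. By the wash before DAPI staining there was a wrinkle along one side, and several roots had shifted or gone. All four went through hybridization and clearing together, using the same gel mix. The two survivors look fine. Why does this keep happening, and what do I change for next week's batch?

My best bet is that the sections never stuck firmly. Roots dried only in the cold can look flat while barely touching the glass, and the gel cannot bond beneath them, so a wrinkle starts there as it swells during clearing. Two good slides make the shared mix an unlikely culprit.

Check any photos and the failed slides for where lifting began. Blisters over roots suggest poor adhesion, a soft or peeling margin over bare glass suggests casting, and stiff roots tenting the gel suggest incomplete clearing.

- For adhesion, thaw-mount fully with a finger under the glass, then dry for 20 to 30 minutes at room temperature after the cryostat step. Post-fix in 4% paraformaldehyde for 15 minutes and rinse off the OCT with PBS before ethanol. Trim excess OCT and reject curled sections.
- Casting can vary between slides if leftover buffer dilutes the gel or air stops it setting. Use fresh APS, rinse with gel solution, drain well and lower the coverslip without bubbles. Allow the full 90 minutes, keep Gel Slick off the sample slide, and lift the coverslip slowly.
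- Cell walls survive proteinase K and can strain the gel. If the roots stay rigid, try a short, RNase-free cellulase and pectinase treatment after embedding, on a spare slide first.

Next week, I would change the drying and post-fixation on all four, and cast two at a time with freshly activated mix. Photograph them after ethanol, before embedding and after clearing. Any movement before embedding confirms an adhesion problem. Add solutions down the dish wall and keep the gels covered.

If roots still move, try poly-L-lysine coating, checking with the supplier that it suits your slides. Go ahead and image the two survivors, but skip wrinkled areas on the others because they will not register reliably between rounds.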